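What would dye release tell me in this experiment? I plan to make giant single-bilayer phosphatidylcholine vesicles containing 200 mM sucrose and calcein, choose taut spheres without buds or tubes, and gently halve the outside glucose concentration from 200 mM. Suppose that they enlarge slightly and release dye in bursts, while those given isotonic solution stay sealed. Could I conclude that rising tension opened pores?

Best answer: The step to examine is going from water uptake to tension without measuring a force. That can fail when an envelope has hidden area to draw on. Neutrophil-like cells may almost double their volume without detectably tightening, probably by flattening surface folds. Labs disagree about this, so with those cells you should measure it.

But there must be something to flatten, and you are choosing taut spheres with no buds or tubes. Incoming water can only stretch their bilayer. After a few percent of extra area, a pore opens, lets some contents out and reseals as the tension relaxes. The remaining gradient then repeats the cycle, giving bursts.

So yes, with the isotonic controls staying sealed, you could read those bursts as tension-driven pores. Go ahead with the design you have.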